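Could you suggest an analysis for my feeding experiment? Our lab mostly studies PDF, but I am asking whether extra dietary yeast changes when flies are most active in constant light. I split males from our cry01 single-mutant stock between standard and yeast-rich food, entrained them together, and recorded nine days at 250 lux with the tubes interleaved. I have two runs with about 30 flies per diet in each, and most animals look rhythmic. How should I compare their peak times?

Your existing recordings will do. Had these flies also lacked PDF or its receptor, I would ask for several light intensities, because brightness can then erase or flip a phase difference. Yours lack only CRY, and such flies keep nearly the same phase from dim to bright light.

Estimate every fly's peak with a cosine fit on day two. Within each run, subtract the standard-food circular mean from the yeast-rich one and resample flies for confidence limits. Check periods for drift and, if the runs agree, report the diet effect with your recording conditions.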